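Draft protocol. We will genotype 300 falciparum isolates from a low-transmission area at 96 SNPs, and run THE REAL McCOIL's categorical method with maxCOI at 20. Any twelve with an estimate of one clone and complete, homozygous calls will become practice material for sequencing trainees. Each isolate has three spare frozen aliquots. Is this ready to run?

Comments. Running out of DNA is the usual fear, but the spare aliquots cover that.

A bound far above realistic values can let estimates stray upward. At low transmission, this cap can assign many clones to single-clone samples lacking any heterozygous calls, particularly those rich in missing or minor-allele calls. The cause is uncertain.

That could happen here, but it matters only if the high estimates are used or the rejected samples bias a conclusion. You need any twelve, from a collection that should be mostly single-clone. An inflated estimate merely removes one candidate among many, so proceed.

1. Genotype the isolates.
2. Run with maxCOI at 20.
3. Take twelve that meet your criteria.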